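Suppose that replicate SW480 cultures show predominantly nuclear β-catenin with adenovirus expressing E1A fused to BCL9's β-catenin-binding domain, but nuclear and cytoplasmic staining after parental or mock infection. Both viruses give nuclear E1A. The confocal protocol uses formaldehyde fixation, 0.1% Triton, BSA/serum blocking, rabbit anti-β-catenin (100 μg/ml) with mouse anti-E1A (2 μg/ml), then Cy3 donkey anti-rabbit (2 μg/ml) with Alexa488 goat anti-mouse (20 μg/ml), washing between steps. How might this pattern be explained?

If I read this as nuclear recruitment and turned out to be wrong, which step would have fooled me? Mock cells contain no E1A, so they couldn't reveal the anti-rabbit secondary recognising mouse antibody, or Alexa488 leaking into the Cy3 channel. Either would paint false β-catenin onto nuclei. But the parental virus also gives nuclear E1A without the shift. The fusion would have to be far more abundant to escape that control, and added nuclear signal still wouldn't remove cytoplasmic staining.

Could the antibodies simply be sticking? The rabbit primary is concentrated at 100 μg/ml, and the anti-mouse secondary is generous, but all the cultures get the same blocking and washes. I'd expect shared background that blurs a difference, with little reason for it to select fusion-expressing nuclei.

What neither control can see is the fusion masking the β-catenin epitope. However, the fusion is nuclear, so masking would dim the nuclei, which is the opposite of what is observed.

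I therefore read this as real redistribution. SW480 cells have truncated APC and abundant β-catenin that shuttles between compartments. The BCL9 domain binds it, while E1A's nuclear localisation signal concentrates the complex in the nucleus. Parental E1A lacks that domain and leaves the distribution unchanged.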